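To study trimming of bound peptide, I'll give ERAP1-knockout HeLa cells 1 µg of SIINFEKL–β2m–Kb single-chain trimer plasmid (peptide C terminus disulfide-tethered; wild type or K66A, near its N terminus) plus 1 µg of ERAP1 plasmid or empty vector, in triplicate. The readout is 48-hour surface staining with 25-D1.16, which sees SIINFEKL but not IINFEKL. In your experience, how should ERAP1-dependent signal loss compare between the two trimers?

I have no bench experience to draw on, so I'll reason from the structure. ERAP1's active site is buried, so the peptide's N terminus must lift out of the groove to be cut. Lys66 helps hold that end down, and K66A should free it more often while the disulfide retains the other end. Removing the serine then abolishes staining.

Could the ERAP1 plasmid simply lower surface trimer by competing for expression or ER folding capacity? Empty vector matches the DNA load but not the protein load. However, to mimic a selective effect, that burden would have to fall much harder on K66A. Both constructs have covalently attached peptide and β2m and differ by one residue, so I'd expect a modest, largely shared effect. Staining for total Kb, or using catalytically inactive ERAP1, would check this.

I also wonder about the antibody, since K66A could alter its binding or the trimer's baseline expression. But 25-D1.16 reads mainly the peptide's C-terminal half, and comparing each trimer with its own empty-vector value cancels a fixed difference, provided staining stays well above background. HeLa has no Kb of its own to present released peptide, and harvesting affects both arms alike.

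I therefore expect a larger fractional loss of staining with K66A, and little or modest loss with wild type, whose N terminus stays mostly buried. I'd compare the ERAP1-to-empty-vector fluorescence ratios, expecting the lower ratio for K66A.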